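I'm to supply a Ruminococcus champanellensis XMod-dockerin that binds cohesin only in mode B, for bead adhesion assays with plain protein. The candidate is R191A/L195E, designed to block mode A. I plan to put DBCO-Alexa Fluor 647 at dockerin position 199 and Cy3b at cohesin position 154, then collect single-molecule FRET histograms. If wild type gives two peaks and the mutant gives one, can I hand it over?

The beads will carry protein without dye, so that is the protein I need evidence about. With these labels, R191A/L195E has no mode A peak, yet roughly two thirds of its complexes bind in mode A in dye-free pulling. The acceptor label disfavors that orientation in the mutant, despite sitting at the C terminus. My wild-type control wouldn't warn me, because it keeps both peaks when labeled.

So I need the mutant itself, with and without labels, on one readout that doesn't use fluorescence.

1. I'll split the mutant preparation and label one portion as I would for FRET. I'll also prepare unlabeled wild type, to show that the assay detects mode A.
2. I'll tether the partners site-specifically for atomic force microscopy, each with a ddFLN4 marker domain.
3. I'll use the bead assay's buffer and get as close as I can to its binding time, keeping both the same for all samples.
4. I'll pull at 400 nm/s and keep only traces in which both markers unfold.
5. I'll add the high-force ruptures to the low-force ruptures that follow XMod unfolding, then divide by all retained traces. That is the mode A fraction.
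6. I'll compare that fraction between the labeled and unlabeled mutant, which isolates the label's effect.

Comparing labeled FRET with unlabeled pulling wouldn't isolate it, since I'd be changing the assay too. A 200 ms contact may sample a different population from the one in solution, so I won't quote a pulling fraction as an equilibrium value.

I'll hand over a protein as mode B only if mode A is missing from its unlabeled form and visible in wild type. I expect this candidate to fail that test, so I'll book the microscope and tell the bead team to plan for a mixture.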